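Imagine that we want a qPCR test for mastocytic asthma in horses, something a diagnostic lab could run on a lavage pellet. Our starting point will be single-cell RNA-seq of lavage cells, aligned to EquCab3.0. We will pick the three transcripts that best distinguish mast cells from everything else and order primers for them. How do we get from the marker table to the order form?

You might type each symbol into a primer design tool. But think about what happens with RET. That label marks horse lavage mast cells on both HIVE and Drop-seq, and the gene behind it is probably a tryptase. Fetch a RET kinase transcript by name, and you could build an excellent assay for something your counts never measured.

Nobody can yet hand you a list of the affected annotations, so open the one that made your matrix, whether NCBI or Ensembl. Look for TPSAB1 and TPSB2, because a named tryptase with counts is ready to use. Then comes the step that matters most: align the RET entry's protein with human tryptases NP_003285.2 and NP_077078.5.

Is it a kinase of some 1,100 residues? Then the name stands, and you search the reference with those human proteins to find tryptase. Is it a close match of around 275, with the His-Asp-Ser triad, expressed in your MS4A2 and FCER1A cluster? Then list it as "tryptase (annotated as RET)", claim no particular paralogue, and design your primers from that entry's own transcript.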